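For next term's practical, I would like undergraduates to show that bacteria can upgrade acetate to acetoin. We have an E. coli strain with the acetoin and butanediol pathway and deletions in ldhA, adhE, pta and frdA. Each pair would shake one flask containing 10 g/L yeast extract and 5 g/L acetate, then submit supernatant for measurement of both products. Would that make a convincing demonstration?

The product in those flasks would come almost entirely from yeast extract, which this strain uses as a substrate. Students who subtracted a culture lacking acetate would see their result all but disappear.

Prepare defined medium with vitamins and 0.88 g/L aspartate, added just once before inoculation. Calibrate your assay for a net gain of only about 0.25 g/L acetoin plus butanediol. Because almost a third of the total forms anyway, give each pair two flasks, one with 5 g/L acetate and one with none, and have them report the difference.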